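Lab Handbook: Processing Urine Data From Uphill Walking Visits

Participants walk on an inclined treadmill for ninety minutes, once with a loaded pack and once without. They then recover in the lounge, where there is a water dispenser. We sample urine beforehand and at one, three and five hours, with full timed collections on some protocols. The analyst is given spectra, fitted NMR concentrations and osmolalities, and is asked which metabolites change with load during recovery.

Leave the concentrations undivided until step 5. Steps 1 and 3 matter most, because a value that ignores dilution is inflated by the ratio of starting to current osmolality. A walker going from 840 to 210 mOsm/kg shows a fourfold increase in it. If the pack makes people drink more, that looks like an effect of load.

1. Sort by osmolality and check peak identity and fit from the lowest upward, because the software can assign a number to an empty stretch of spectrum. For every load and hour, count readings beneath the quantification limit. Discard widely unreliable metabolites, or keep only their measurable comparisons. Be prepared to lose a sizable part of the panel.

2. Flag occasional low readings but leave their values alone, and code true nondetects as censored. A fixed replacement would vary only with osmolality once divided.

3. Chart each metabolite against osmolality with both axes logarithmic. Division assumes proportionality, which appears as a slope of about one. A narrow, level cloud contradicts that assumption, as may happen with background signals or volatile compounds. Look inside each load and hour as well, since increased output during recovery can level the combined plot. No numerical rule has been validated, so compare the slope with its error and the spread with your replicate precision.

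4. Take dilution-independent compounds out of the table to be normalized and write down why, so others can audit the choice. Study important ones separately without division.

5. For everything left, compute µmol/L divided by mOsm/kg, roughly µmol/mOsm, and log the result so the model works in fold changes.

6. Reopen any metabolite whose curve follows 1/osmolality, since that is the shape the artifact takes. Agreement with creatinine or probabilistic quotient scaling is no reassurance, as both have the same weakness.

7. Where collections are complete and timed, multiply concentration by volume and compare the same intervals between loads. A significant normalized difference may not hold for the amount excreted. Spot samples do not allow this step.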